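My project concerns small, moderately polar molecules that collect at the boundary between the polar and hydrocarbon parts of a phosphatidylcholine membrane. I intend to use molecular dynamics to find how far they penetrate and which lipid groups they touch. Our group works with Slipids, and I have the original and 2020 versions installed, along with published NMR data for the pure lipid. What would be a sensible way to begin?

Begin with two solute-free bilayers, one per version, run identically with 1.4 nm cutoffs. Judge them around the esters, since your molecules gather there.

The 2020 version is tempting because its headgroup and glycerol order are better. In POPC, however, its sn-1 order error is several times larger and its esters lose their stagger. Neither area per lipid nor overall order error reveals this.

Two tests matter most. First, find S = ⟨3cos²θ − 1⟩/2 for individual hydrogens, θ being the angle from C–H bond to membrane normal. Compare each chain with your NMR values separately, watching for sn-1 C2 or C3 partners more than 0.02 apart. Second, subtract the sn-1 ester's mean distance from the midplane from that of sn-2. Structural reasoning says the answer should be positive beyond its block-averaged error.

The original will probably do better, at the price of less reliable glycerol contacts. Evidence beyond POPC near 300 K is lacking, so test your own lipid, and confirm any chain-specific solute contacts with both versions.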